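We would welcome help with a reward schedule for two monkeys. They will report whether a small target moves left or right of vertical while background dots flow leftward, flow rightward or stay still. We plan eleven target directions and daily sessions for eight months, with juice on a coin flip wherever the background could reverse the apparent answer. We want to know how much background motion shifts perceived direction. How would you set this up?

Coin-flip rewards are a usual choice, but they still disagree with perception. Simulated learners with a criterion per background shift those criteria until the measured bias settles substantially lower. Rewarding true direction erases it altogether. Monkeys' measured illusions can decline over weeks to months, more likely from criterion learning than from altered vision.

Begin by interleaving all backgrounds, with the still one as neutral. From first exposure, plot each moving background's bias relative to neutral, adjusting for stimulus settings.

If a monkey's bias is flat with tight error bars, keep your schedule. Even obvious context cues do not always lead an animal to use separate criteria.

If it declines, first try putting the reward boundary at the estimated bias, which preserves a constant illusion in simulation.

1. Jointly fit Pr(right) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S), where x is target direction, Φ is the cumulative normal and D is a decision bias common to all backgrounds. Give each background its own lapse rates λ1 and λ2, noise S and perceptual bias P, with neutral P fixed at zero.
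2. Steady the early estimates with informative priors. You could center those for P on previous sessions' estimates, with standard deviations of 5–10 degrees.
3. Hold boundaries at the prior means until all 33 direction-background combinations have appeared, then update after every trial.
4. Give juice for "right" when x exceeds P's posterior mean and for "left" when it falls below. Keep D out of the boundary.

Act early, because the fit reads background-specific criteria as perception and cannot restore what learning has hidden. In simulation it also mistracks a drifting bias when separate criteria learn at an animal-like pace. Get an independent measure of perception before declaring what caused a decline.

Run both schedules on fresh, matched, counterbalanced backgrounds for about 30 sessions. Adopt the updated boundary if the bias survives under it while shrinking under coin flips.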